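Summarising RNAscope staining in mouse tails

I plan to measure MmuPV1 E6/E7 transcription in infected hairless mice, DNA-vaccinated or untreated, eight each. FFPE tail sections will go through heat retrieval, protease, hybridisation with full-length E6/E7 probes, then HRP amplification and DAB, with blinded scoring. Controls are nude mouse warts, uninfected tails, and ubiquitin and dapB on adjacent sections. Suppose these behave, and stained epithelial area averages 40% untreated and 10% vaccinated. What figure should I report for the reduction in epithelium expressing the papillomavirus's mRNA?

Going from 40% to 10% is a 75% reduction, but consider what the probes can bind. MmuPV1 DNA carries the same E6/E7 sequence, and productive warts amplify it to thousands of copies per nucleus in the upper epithelium. Heat retrieval and protease need expose only a small fraction of that DNA to stain cells containing little transcript. Your controls would miss this: dapB and uninfected tails lack the matching probe or target, ubiquitin checks RNA preservation, and nude warts contain both viral DNA and RNA.

The error cancels only if DNA inflates the stained area by the same factor in both groups. You can't assume that, because vaccination may preferentially remove productive layers, or suppress transcription while genomes remain. For illustration, if DNA alone accounted for 20 of the untreated 40 points and none of the vaccinated 10, the true reduction would be 50%.

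You therefore don't yet have an mRNA figure. Report a 75% reduction (30 percentage points) in epithelial area positive for E6/E7 nucleic acid. To measure expression, treat adjacent sections from both groups with RNase-free DNase before hybridisation and calculate the reduction from those. Include RNase-only and double digestions to verify the signal's source, and check that ubiquitin staining survives the DNase.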